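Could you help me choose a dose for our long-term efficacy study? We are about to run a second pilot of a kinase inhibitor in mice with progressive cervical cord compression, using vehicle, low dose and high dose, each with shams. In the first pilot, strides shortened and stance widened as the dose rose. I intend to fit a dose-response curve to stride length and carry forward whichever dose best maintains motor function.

That curve could discard your most effective dose. An inhibitor can protect motor capacity while intensifying pain, and guarding then looks like dose-dependent weakness.

1. Record sensitivity with gait before surgery and every second week. Acclimatize for one hour, score ten 0.4 g von Frey applications per paw, and average three tail flicks. Drop animals with over two baseline withdrawals from the pain analysis.

2. When the pilot ends, obtain distance per second from unbroken swims at 25–30°C without wall contact. Buoyancy largely removes painful loading.

3. Hold rotarod back until then, since exercise could conceivably treat the condition. After five days of slow training, 30 minutes daily, average three 3.5–35 rpm trials limited to 500 seconds.

4. Weak mice may withdraw less, so if feasible, record lumbar dorsal horn potentials during graded sural nerve stimulation under anesthesia. Compare both amplitudes and thresholds.

5. Fit your curves to swimming and rotarod relative to dose-matched shams, and weigh hypersensitivity separately as an adverse effect. If performance also falls with dose, the motor harm is probably real.

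The link between pain and gait remains tentative, so include a walkway session with a non-sedating analgesic before committing.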